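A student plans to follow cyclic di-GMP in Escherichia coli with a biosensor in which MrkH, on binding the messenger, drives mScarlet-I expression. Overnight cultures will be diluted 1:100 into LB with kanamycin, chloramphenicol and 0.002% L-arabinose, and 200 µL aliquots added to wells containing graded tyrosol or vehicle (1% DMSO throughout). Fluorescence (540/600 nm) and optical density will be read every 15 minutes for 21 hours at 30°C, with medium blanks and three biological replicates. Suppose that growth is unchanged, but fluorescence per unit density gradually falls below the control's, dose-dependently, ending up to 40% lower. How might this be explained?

The signal depends on a chain of events: cyclic di-GMP binds MrkH, MrkH activates transcription, and mScarlet-I is made and matures. Because the fluorescent protein is stable, reduced production shows up slowly as treated cells accumulate less than controls. A gradually widening, dose-dependent gap is therefore what a lower messenger level would produce.

Optical interference is one alternative. Tyrosol would have to remove up to 40% of the signal at 540 or 600 nm, but it is a simple phenol that absorbs in the ultraviolet. Direct interference would also appear as a proportional loss from the earliest usable readings. Slowly formed coloured oxidation products are unlikely to reach the necessary absorbance, since this monophenol oxidises far less readily than a catechol.

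Another possibility is reduced reporter production for reasons unrelated to the messenger, such as general toxicity or weaker arabinose induction. A general loss of protein synthesis approaching 40% should noticeably affect growth, which is unchanged. DMSO and arabinose are matched across wells, and tyrosol is not a sugar expected to cause catabolite repression. A selective effect on the expression system remains possible, but nothing here points to it. An arabinose-driven mScarlet-I construct independent of MrkH would test it if a firmer claim were needed.

The likeliest explanation is that tyrosol lowers intracellular cyclic di-GMP in a dose-dependent manner, leaving less active MrkH to drive the reporter. This could reflect reduced diguanylate cyclase activity, increased phosphodiesterase activity or upstream regulation of either, which the assay cannot distinguish. The 40% figure describes accumulated reporter per unit density and need not equal the fall in messenger concentration, which would require a direct measurement such as LC-MS/MS.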